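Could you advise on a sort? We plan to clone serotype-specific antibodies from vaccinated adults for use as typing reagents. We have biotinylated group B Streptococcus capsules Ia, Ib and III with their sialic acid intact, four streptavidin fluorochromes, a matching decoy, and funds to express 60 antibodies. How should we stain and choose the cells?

Most people would worry about cloning antibodies to streptavidin, but your decoy takes care of that.

I would look harder at letting one binding event decide which cells you take. A selective tool acts wherever it finds a foothold, including populations that nobody checked. Fly drivers catalogued as salivary-gland-specific, for example, can kill whole larvae when coupled to a death gene, probably because they also operate in vital tissues.

Your unintended population consists of B cells that appear to grip the capsule through Siglecs, which are receptors for sialic acid. They pass dump, decoy and dual-colour gates, so you could spend part of your 60 on antibodies that never bound capsule.

Give each serotype a unique colour pair. After Fc block and surface staining, add unlabelled anti-Siglec-9 at 10 µg/mL. The timing isn't established, but try 15–20 minutes on ice, without washing. Follow with multimers at around 2.5 µg/mL for 30 minutes on ice. Check on a small split sample that blocking reduces multi-serotype binders, then sort only cells positive for their own pair and negative for both other probe colours.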